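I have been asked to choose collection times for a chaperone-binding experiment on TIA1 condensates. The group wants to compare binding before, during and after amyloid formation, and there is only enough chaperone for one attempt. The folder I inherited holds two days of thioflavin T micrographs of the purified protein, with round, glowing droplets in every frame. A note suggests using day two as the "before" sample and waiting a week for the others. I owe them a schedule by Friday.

The whole schedule depends on when conversion happens, and these pictures cannot tell me. New droplets already light up with thioflavin T, probably through viscosity, and can keep their appearance as fibrils form. If I accept day two as "before", we could end up comparing three converted samples.

I need a bulk curve first. I will seal the condensates in a plate with 15 µM dye, hold temperature and agitation to those of the binding experiment, and read every 15 minutes from mixing, exciting at 440 nm and collecting at 485 nm. Preformed fibrils will let me set a gain that avoids saturation. I will subtract a dye blank, including any RNA we use, and run a variant that condenses without fibrillising if one is available.

Where the rise clearly exceeds control drift, I will compute f(t) = (F(t) − F0)/(Fplateau − F0), using fresh condensates for F0. The half-time is where f reaches 0.5, and I want it from independent preparations. I will extend unfinished curves, time separate phases separately, and log flat ones as no conversion detected.

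Then "before" is freshly mixed material, "during" is the half-time, and "after" is on the plateau. I must not label the middle sample "50% amyloid", because I am only measuring half the signal change.

Before we spend any chaperone, negative-stain electron microscopy must show unbranched fibrils in aged material that fresh material lacks. Neither droplet brightening nor survival in detergent will be a requirement. Seeded wells should rise sooner, and samples aged without dye should also contain fibrils.

The curve will not tell me whether fibrils lie within droplets. If they stain poorly, I will choose times from a series of grids instead. Unchanging brightness is only thinly documented, so I will image alongside to record morphology and see how TIA1 behaves.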